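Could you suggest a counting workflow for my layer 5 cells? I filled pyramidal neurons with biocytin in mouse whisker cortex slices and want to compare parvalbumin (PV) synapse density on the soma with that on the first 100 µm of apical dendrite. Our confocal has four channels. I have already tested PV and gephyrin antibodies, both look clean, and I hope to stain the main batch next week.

Most people would start by counting PV boutons next to gephyrin. That would cost you around a tenth of the dendritic synapses but a fifth to a third of the somatic ones, making the soma look less favored than it is.

Spend your four channels on biocytin, PV, synapsin and GABA-A receptor α1 instead. Call something a synapse when a synapsin-positive PV bouton touches your cell and sits opposite α1 on its membrane, initially allowing up to 0.15 µm between edges in 3D. Set thresholds from background and confirm that moving them preserves your conclusion.

Next, find out what this definition misses, because α1 has not been shown to mark every synapse. Arrange correlative electron microscopy on a subset, identify synapses without consulting α1, and calculate one detection rate for somata and another for apical dendrites. A pooled rate would hide any imbalance.

For each compartment, subtract the matches obtained with a displaced α1 image, divide by the detection rate, and then divide by membrane area. Show total and receptor-confirmed contacts for every cell, since conclusions that differ between them may reflect staining coverage.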